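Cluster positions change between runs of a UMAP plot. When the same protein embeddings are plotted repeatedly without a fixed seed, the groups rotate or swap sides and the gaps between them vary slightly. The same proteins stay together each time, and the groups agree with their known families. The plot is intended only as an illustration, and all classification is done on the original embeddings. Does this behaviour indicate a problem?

No, this is normal. UMAP uses random optimization and its axes have no inherent meaning, so rotations, reflections and small changes in spacing are expected. What matters is that the same proteins stay together and match their known families, and your classification is unaffected.

For the final figure:

- Set a seed, such as random_state=42 in umap-learn, and save the coordinates, since software versions or input order can still change the layout.
- Give the seed, n_neighbors, min_dist and distance metric in the legend or methods.
- Avoid interpreting gaps or cluster areas as measures of relatedness or diversity, because UMAP does not preserve them reliably.

Any of your runs will do as the illustration.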